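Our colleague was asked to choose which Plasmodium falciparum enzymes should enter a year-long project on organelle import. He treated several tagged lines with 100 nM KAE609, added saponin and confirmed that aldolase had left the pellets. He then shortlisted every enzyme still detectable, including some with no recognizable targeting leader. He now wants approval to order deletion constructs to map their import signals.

Hold the order until the candidates have been retested at 1 µM. Some may have no import signal to find, because 100 nM can leave cytosolic enzymes in a pellet that is free of aldolase. His shortlist may partly reflect reluctance to leak.

For each line, he should split synchronized 30–34 h trophozoites in normal-sodium medium among vehicle, 100 nM and 1 µM KAE609. After 2 h, he should add 0.05% saponin from a stock checked for drug-dependent aldolase loss, wash twice in PBS and blot equal numbers of parasites. If aldolase shows up, staging and saponin are the first suspects.

Each candidate's score is its band relative to EXP2 at 1 µM, divided by the same quantity in vehicle. Provided soluble organelle markers remain, candidates that vanish should come off the list. Those still declining need further doses, particularly as 1 µM is not validated across enzymes or for large complexes. Those that hold steady merit constructs once microscopy places them in an organelle, since membrane association also keeps proteins in pellets.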